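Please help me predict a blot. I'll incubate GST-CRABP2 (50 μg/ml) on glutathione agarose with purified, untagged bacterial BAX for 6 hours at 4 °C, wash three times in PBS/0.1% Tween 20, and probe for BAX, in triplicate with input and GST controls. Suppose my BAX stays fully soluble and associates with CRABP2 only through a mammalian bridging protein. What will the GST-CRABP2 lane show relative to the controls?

Let's start with what is in the tube: GST-CRABP2, beads and bacterially made BAX. The mammalian bridge is absent, so we have nothing to connect bait and prey. If we nevertheless ended up with a convincing band, where could it have come from?

We might first suspect BAX sticking to agarose or GST over six hours. But the GST control has both, so that would show in both lanes, provided we match bead volume and molar bait loading. Precipitated BAX could pellet unevenly with the beads, but we have stipulated that it stays soluble.

Next we look for something the GST lane can't reveal. Nonionic detergents can alter BAX's conformation and expose hydrophobic surfaces, so could Tween create binding to CRABP2? Here it arrives in the washes, as free BAX is being removed, and we would need a new, wash-resistant direct interaction, contrary to our premise. A contaminant standing in for the bridge is similarly remote with purified bacterial BAX, assuming the bait is also bacterially made.

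Finally, the antibody might faintly recognise the abundant bait. GST-CRABP2 runs at roughly 42 kDa, though, well away from BAX at 21 kDa, so we shouldn't confuse them.

We therefore expect a clear 21 kDa band in the input, and no BAX in the GST-CRABP2 lane beyond whatever faint background appears with GST alone. That lack of enrichment is the correct result for an association that needs a bridging protein.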